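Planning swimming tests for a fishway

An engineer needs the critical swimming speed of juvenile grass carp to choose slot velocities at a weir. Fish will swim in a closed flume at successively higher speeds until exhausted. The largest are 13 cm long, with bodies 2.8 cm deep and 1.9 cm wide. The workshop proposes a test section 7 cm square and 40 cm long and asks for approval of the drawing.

A measured critical speed depends on the space around the fish as well as on the fish itself. When the body blocks about 9% of the section, expect a value nearly a quarter below that at 2%, even if the tail swings clear. Uneven acceleration of water and a shorter, faster stroke are the probable causes. The usual solid-blocking correction closes only about a fifth of this gap, so the conventional 10% limit is inadequate.

Calculate the largest fish's area as A = π × depth × width / 4, here 4.2 cm². The proposed section is thus 8.5% blocked and should be redrawn. For fishway work, set blockage b to 0.02 and round the side, √(A/b), up to 15 cm. Where cost forbids this, keep b below 0.05 with a 10 cm side. In either case, provide four body lengths, or 52 cm, between screens.

The 5% ceiling is a precaution with little direct support. Verify a compact section against one near 2%, each separately calibrated, with matched fish and identical increments and fatigue criteria. Another tight section may simply share its bias.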